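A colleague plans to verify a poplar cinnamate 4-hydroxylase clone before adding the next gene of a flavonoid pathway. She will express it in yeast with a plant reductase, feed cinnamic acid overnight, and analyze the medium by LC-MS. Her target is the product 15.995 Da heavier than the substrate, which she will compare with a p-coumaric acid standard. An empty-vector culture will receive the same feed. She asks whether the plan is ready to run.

The plan is sound, and the target mass is correct. A search limited to one added oxygen deserves a second look when a long yeast feeding should create a primary alcohol, as hydroxylation of an aryl methyl group does. Pinoxaden, for example, turns up as a carboxylic acid in day-long cultures expressing active grass CYP81s, and its alcohol is not detected in the medium.

Cinnamate 4-hydroxylase puts its oxygen directly on the aromatic ring. The product is a phenol, so there is no primary alcohol to become an aldehyde or a new carboxylic acid. Adding those targets would contribute nothing to her question.

In negative mode, she should follow cinnamic acid at m/z 147.045 and p-coumaric acid at 163.040. The standard will establish the product's retention time and fragmentation, and the empty-vector culture will show whether its formation requires the clone. She should run the experiment as written and, on finding clone-dependent p-coumaric acid, move on to the next gene.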